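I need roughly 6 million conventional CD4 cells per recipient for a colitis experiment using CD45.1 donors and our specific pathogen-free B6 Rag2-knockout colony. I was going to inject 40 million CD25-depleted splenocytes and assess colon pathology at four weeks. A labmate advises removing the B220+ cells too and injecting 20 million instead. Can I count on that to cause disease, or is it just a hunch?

Yes, you can. Twenty million splenocytes depleted of both populations cause colitis in these hosts, and that is established.

Your original plan would give you thriving mice with uninflamed colons. Although 20 million CD25-depleted whole splenocytes cause severe disease, 40 million are protective. The protection depends jointly on the high conventional CD4 count, on B cells, and on Foxp3+ regulatory cells that slip through CD25 depletion. The mechanism has not been pinned down, but the need for B cells is firm, so removing them lets you keep your T cell number.

Deplete CD25+ and B220+ cells from the CD45.1 suspension and verify both depletions by flow cytometry. Do your count afterward, because the 20 million refers to the finished product. B cells make up about half of a spleen's cells, so that product will be roughly twice as rich in CD4 cells.

Inject intravenously, put humane endpoints in place, and check the mice frequently. Read the colons blind at day 28, or at an earlier endpoint, whatever the weights suggest. Go with your labmate's version.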